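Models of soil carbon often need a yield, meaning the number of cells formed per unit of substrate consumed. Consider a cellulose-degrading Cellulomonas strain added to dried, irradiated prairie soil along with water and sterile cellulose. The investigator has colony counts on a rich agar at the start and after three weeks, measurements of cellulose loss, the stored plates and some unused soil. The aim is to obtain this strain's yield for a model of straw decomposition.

A yield belongs to one strain only if that strain accounts for both the new cells and the lost substrate. Irradiation alone cannot assure this. Tolerant bacteria can persist in dry soil through tens of kilograys and then flourish on nutrients from dead cells when water returns. The frequency of such failures is uncertain, so each batch needs its own evidence.

Before fitting anything, incubate replicate portions of unused soil with water and cellulose but no inoculant. Plate them throughout the three weeks, allow at least seven days for colonies to emerge and record the detection limit. In addition, test each colony type on the stored plates by strain-specific PCR.

The apparent yield is (fN − N0)/C. Here N is the final total, f its confirmed inoculant fraction, N0 the initial inoculant count and C the cellulose consumed, with amounts expressed per gram of dry soil.

Empty control plates and confirmed identities justify setting f to one. If survivors grew, correcting the count is insufficient, since they may have consumed cellulose too. Repeat the measurement with soil autoclaved moist in its final vessels and retested.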